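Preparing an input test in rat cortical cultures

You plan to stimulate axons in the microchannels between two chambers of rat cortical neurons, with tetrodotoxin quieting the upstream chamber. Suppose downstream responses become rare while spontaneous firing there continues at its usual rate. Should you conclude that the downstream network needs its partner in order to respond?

Do not conclude that yet. In mature mouse hippocampal cultures, upstream tetrodotoxin produces this pattern, probably by blocking the stimulated axons. CPP plus CNQX leaves axons excitable, but check its suitability in rat cortex.

In one culture, count responses and spikes at baseline, after sham exchange, with 50 µM CPP plus CNQX upstream, and finally with 1 µM tetrodotoxin added there. Loss under the antagonists suggests leakage or reliance on upstream bursts. If they silence upstream responses and downstream responses fail only after tetrodotoxin, adopt the antagonists.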